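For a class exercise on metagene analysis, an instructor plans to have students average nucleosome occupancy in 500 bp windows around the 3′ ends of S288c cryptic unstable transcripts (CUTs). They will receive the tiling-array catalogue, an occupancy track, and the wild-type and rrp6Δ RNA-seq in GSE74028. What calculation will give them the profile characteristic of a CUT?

The coordinates come from arrays, while the RNA-seq offers an independent test of the defining property, accumulation without Rrp6.

Losing Rrp6 raises a CUT's coverage relative to wild type. After scaling per ten million mapped reads and averaging replicates, that rise appears in R = (rrp6Δ + 1)/(wild type + 1), where the ones prevent division by zero. Transcripts span consecutive bases, so segment R with a hidden Markov model targeting roughly twofold elevation or more. After removing structural RNAs and genotype differences, merging neighbours and dropping short or faint calls, confirm entries sharing at least 25% of either length with a same-strand call.

Let f be the unconfirmed fraction, and let C(x) and U(x) be the confirmed and unconfirmed mean occupancies at position x. The pooled profile is

M(x) = (1 − f)C(x) + fU(x).

Here f is about 0.2, so a dip in U enters M at about a fifth of its depth, even where C is flat. This catalogue's mild 3′ dip does come mainly from U, and M alone cannot reveal that. Students should therefore plot both components, present C as the CUT profile, and mark the dip as doubtful for the class.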